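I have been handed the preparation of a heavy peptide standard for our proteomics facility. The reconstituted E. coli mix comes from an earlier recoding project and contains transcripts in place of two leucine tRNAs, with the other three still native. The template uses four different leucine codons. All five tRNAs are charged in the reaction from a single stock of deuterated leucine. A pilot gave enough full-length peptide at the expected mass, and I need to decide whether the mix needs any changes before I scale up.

Every leucine tRNA here carries the same amino acid. I would worry about mixing native tRNAs with transcripts if their codons had to mean different things, because a stronger native reader can invade a transcript's codon, even on hyperaccurate ribosomes. That job would call for transcripts throughout. In my reaction, whichever isoacceptor wins puts in deuterated leucine, so uneven competition cannot change the product. I will keep the existing mix, scale up the pilot conditions, and check the mass, isotopic purity and concentration as I would for any standard.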